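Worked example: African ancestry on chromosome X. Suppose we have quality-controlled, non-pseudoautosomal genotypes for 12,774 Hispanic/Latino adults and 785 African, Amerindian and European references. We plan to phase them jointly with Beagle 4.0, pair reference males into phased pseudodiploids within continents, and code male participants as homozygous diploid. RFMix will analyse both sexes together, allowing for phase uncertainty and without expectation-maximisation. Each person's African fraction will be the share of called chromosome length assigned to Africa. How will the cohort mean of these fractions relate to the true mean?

The main concern is that a male's single X enters the analysis as two identical copies, although RFMix is allowing for phase errors in a diploid. Duplication, however, leaves the allele sequence intact. With no heterozygous sites, Beagle has nothing to misphase, and exchanging segments between identical copies returns the same two haplotypes. Each is classified against the same references, and counting both doubles the numerator and denominator of the African fraction alike. The smoothing model may treat duplicated evidence somewhat differently, shifting a boundary or a marginal short tract. Yet if males were about 40% of the cohort, their fractions would need a net bias of roughly five percentage points to move the overall mean by two. Boundary changes, which run in both directions, are unlikely to approach that. Without expectation-maximisation, the duplicated haplotypes also never enter the training panel, and pairing reference males within continents preserves both their true phase and their labels.

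A second concern is that the X offers fewer reference haplotypes than the autosomes, because each male supplies only one, and usually has sparser markers. Even so, the panel provides roughly 1,200 haplotypes if the sexes are balanced. African haplotypes are the easiest of the three groups to distinguish, continental differentiation tends to be greater on the X, and its lack of recombination in males helps preserve long tracts. Remaining errors should mostly involve short segments or confusion between European and Amerindian ancestry, and the latter leaves the African fraction unchanged.

The cohort mean should therefore closely match the true mean African fraction on the X, probably within about one percentage point as a rough estimate, with no material bias from the male coding. It is a per-person mean for the non-pseudoautosomal X, and it may legitimately differ from the autosomal mean because admixture was often sex-biased.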